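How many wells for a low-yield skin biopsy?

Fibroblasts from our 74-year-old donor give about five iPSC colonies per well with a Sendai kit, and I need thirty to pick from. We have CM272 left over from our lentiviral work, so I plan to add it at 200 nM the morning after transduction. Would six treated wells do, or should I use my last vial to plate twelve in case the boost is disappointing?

Leave out the CM272 and plate all twelve wells untreated, which should give about sixty colonies. Although the drug roughly triples lentiviral yield, adding it after Sendai can leave you with none. It switches on interferon response genes, which probably stop the vector replicating its RNA and supplying the reprogramming factors. Every treated well would share that problem, so doubling the plates is no insurance. The evidence is limited and the mechanism unproven, but test that on spare cells. If you want the boost, change to episomal plasmids and treat after transfection.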